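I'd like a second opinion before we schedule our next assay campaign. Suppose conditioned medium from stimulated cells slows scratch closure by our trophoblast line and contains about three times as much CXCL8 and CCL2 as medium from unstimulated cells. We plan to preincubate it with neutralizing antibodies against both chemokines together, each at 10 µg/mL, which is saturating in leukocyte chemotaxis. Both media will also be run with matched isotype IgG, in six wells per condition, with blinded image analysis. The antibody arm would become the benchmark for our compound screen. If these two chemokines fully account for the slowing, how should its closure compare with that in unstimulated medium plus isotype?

The tempting prediction is that neutralization returns closure to the unstimulated level, so let me check what each well actually contains. Insufficient antibody seems a minor risk at a dose that saturates chemotaxis, provided the chemokine concentrations are comparable. Isotype controls address nonspecific IgG effects, and blinding and replication handle scoring. Leftover stimulus or nutrient depletion could slow closure, but your premise excludes them.

The comparator is more troublesome. Unstimulated medium still contains about a third as much of each chemokine, and trophoblast lines commonly secrete both themselves. Saturating antibodies remove the stimulated excess, that baseline, and much of whatever the cells release during the assay. You would be comparing almost no signaling with normal signaling, and the two match only if the baseline does nothing.

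That seems unsafe for trophoblasts, where CXCL8 in particular generally supports migration. Chemokine responses are often bell shaped, so an excess could slow closure while a modest amount helps it. Neutralization would then remove the inhibition and the support together, leaving closure short of the control even though these chemokines caused all the slowing. If they are instead inhibitory at every concentration in your line, closure would overshoot. Neither isotype arm tells you which applies.

So your hypothesis does not predict equal closure. My expectation is that the antibody arm will close more slowly than unstimulated medium plus isotype, possibly showing little apparent rescue. I hold that direction with only moderate confidence, but I am sure the comparison cannot establish how much the chemokines explain.

Before scheduling the screen, add unstimulated medium with both antibodies. If the chemokines fully account for the slowing, the two media should give the same closure once both are neutralized. Use unstimulated medium plus isotype as the benchmark for restored closure, since a compound that removes only the excess signaling could outperform the antibodies.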